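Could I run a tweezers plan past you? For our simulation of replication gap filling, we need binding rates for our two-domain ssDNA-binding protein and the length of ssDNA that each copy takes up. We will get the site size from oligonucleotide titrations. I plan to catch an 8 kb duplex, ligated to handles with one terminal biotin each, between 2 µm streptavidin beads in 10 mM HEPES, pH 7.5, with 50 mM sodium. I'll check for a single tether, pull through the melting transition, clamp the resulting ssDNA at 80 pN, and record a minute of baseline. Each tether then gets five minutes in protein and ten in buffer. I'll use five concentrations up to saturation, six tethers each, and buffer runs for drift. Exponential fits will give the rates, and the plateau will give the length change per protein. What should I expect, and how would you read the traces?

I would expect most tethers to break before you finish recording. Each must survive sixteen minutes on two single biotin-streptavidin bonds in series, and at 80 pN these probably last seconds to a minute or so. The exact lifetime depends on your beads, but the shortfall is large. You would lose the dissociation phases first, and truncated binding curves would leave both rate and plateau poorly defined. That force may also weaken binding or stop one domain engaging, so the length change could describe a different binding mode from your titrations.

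Before reading any surviving trace, ask what else could shorten this tether. A melted duplex can still carry its peeled complement, and protein that bridged the two strands would make them share the tension. Halving the load from 80 to 40 pN shortens ordinary ssDNA by roughly 0.05 nm per nucleotide, or 400 nm over your construct. Your protein may not bridge, but if it does, that plateau would look like compaction, and neither replicates nor buffer runs would expose it.

The second strand therefore has to go. Put both biotins on one continuous strand, melt briefly under gentle flow to release the other, and accept only tethers that follow ssDNA elasticity on relaxing and restretching, with no reannealing. Then clamp near 15 pN, where the attachments should last longer. For single exponentials, the slope of observed rate against concentration gives the on-rate, and washout gives the off-rate. Divide the saturated change by roughly 8,000 over the site size, and report it as approximate shortening per protein at that force.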